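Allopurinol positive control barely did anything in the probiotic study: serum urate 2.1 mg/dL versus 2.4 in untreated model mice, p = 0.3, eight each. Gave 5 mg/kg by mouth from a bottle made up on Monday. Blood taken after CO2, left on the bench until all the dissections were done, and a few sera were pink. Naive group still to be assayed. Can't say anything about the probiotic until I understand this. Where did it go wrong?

I suspect the blood collection first. CO2 hypoxia drives ATP breakdown to purines, and mouse blood keeps converting these to urate as it stands. That can raise readings severalfold and bury a drug effect, while hemolysis also interferes with colorimetric assays. Your values are about 125 and 143 µM, whereas carefully collected normal mouse plasma is often 30 to 60 µM or less.

Assay the naive group now, alongside some repeats from the other groups. If naive sera were handled the same way and also read around 2 mg/dL, either handling has swamped the differences or the model never raised urate. If they are clearly lower, the model worked and allopurinol becomes the main suspect. Also plot urate against dissection order, marking the pink samples. Higher values in those that waited longest would implicate handling.

The allopurinol is my second suspect. A dose of 5 mg/kg is commonly used but leaves little margin, and the drug is poorly soluble, so a stored suspension can settle and underdose. Make it fresh daily in 0.5% carboxymethylcellulose, mix between animals and use 10 mg/kg.

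Third, the model may have faded before sampling. If you use oxonate, bleed one to two hours after the last dose, with allopurinol given about an hour before the bleed. Stagger dosing so every mouse has the same interval.

Before repeating the study, pilot naive, model and allopurinol groups with five or six mice each. Take blood from the live animal, for example from the saphenous vein, into cold heparin tubes, alternating between groups. Spin within 15 minutes at 2,000 g for 10 minutes at 4 °C and freeze the plasma. Look for roughly a doubling in the model that allopurinol largely reverses, and fix the induction first if it is absent.

The present sera can't tell you whether the probiotic works, and reassaying won't undo the artifact. Any frozen liver, kidney or gut is still useful for xanthine oxidase activity and transporter expression.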